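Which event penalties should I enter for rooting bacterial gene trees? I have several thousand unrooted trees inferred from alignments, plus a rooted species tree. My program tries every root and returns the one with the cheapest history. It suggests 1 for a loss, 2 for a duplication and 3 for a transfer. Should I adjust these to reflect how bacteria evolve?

Raise transfer to 5, leaving loss at 1 and duplication at 2. Although bacteria exchange genes often, discounting transfers makes rooting worse.

Trust the result only up to about 0.05 transfers per leaf, or 0.1 with almost flawless trees. Tree error misleads even tuned reconciliation, and abundant transfer drags its roots tipward. Beyond those rough limits, use minimal ancestor deviation (MAD), which finds the root that makes branch lengths most clocklike, though strongly unequal rates can mislead it. To decide which applies, run MAD first and count transfers by reconciling the resulting trees.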